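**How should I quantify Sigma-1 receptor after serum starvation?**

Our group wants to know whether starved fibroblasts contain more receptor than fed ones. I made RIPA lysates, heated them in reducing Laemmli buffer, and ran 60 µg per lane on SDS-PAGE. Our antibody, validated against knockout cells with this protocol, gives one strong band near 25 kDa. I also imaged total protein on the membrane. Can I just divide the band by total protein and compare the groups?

**Best answer**

Dividing band intensity by total protein is the routine method, and it misleads when some of the measured signal belongs to something else. For this receptor, that is a concern on native blots of heavily loaded RIPA lysate. Those can show a prominent upper band that survives knockout, even with an antibody that behaves well on denatured samples.

Your samples were run on SDS-PAGE, the very format in which the antibody was validated, so that concern does not apply. Your calculation is the right one.

Run a dilution series to make sure that 60 µg lies within the linear range for both the antibody and the protein stain. Measure the 25 kDa band, subtract local background, and divide by the total-protein signal from the same lane. Next, divide each starved value by its matched fed value, and summarise those ratios across independent cultures with an uncertainty estimate.

Report the outcome as relative receptor abundance. Denaturation takes the assemblies apart, so this blot will not tell you about oligomerisation.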